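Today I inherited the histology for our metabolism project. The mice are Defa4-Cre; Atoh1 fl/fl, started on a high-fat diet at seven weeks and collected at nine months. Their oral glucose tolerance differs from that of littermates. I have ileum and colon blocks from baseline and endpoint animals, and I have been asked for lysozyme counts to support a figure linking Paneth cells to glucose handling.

Lysozyme would tell me that Paneth cells are gone, but what else needs Atoh1? Goblet and enteroendocrine cells do, and by nine months I should expect this cross to have lost many of them from the small intestine. That matters enormously here, because enteroendocrine cells supply GIP and GLP-1. A clean baseline cannot vouch for the endpoint.

I will add chromogranin A and MUC2 at both ages and count positive cells per crypt-villus unit against littermates matched for age and diet. I will score DCLK1 separately, since ileal tuft cells can arise without Atoh1. The colon should be spared, so mounting it alongside will show whether those three stains worked.

I cannot assume the timing, because the evidence is sparse and comes from inflamed mice. My counts must decide the figure's wording. If the loss is broad, I will describe glucose handling in mice deficient in small intestinal secretory cells. A Paneth claim would then need validated young animals and an independent way of ablating the cells.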